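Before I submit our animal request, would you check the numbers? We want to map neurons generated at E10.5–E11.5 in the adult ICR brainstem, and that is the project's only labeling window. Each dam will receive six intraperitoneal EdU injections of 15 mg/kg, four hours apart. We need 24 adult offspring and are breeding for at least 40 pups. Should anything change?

The plan is sound. Near-total loss through stillbirth or abandonment occurs when ICR dams are injected frequently at E11.5–E12.5, probably on the very schedule you describe, and for that day I would prescribe four 15 mg/kg injections six hours apart. Your labeling covers only E10.5–E11.5, when six four-hourly injections let somewhat more than half the pups reach adulthood. You should expect to lose roughly two in five, and your breeding already allows for that, since three fifths of 40 is 24. Submit the request with the schedule as written.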